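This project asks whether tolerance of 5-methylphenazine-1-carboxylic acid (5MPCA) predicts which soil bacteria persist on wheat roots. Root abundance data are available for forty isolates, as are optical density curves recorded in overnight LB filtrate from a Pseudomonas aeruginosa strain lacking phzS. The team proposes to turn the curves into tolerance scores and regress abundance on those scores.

Exposure will be verified before any regression is fitted. Removing phzS does not reliably enrich supernatant for 5MPCA, so the existing curves may describe tolerance of other Pseudomonas products. Because findings are inconsistent across groups, the analyst must check archived filtrate for the positive ion at m/z 239.0815, allowing 10 ppm.

Without a substantial signal, the assays will be repeated. The source will be Escherichia coli K-12 whose plasmid constitutively expresses phzA-G, phzM and phzS with a frameshift at position 998. Overnight LB cultures will be shaken at 30 °C, under selection wherever the target permits, to sustain output. Each batch will be centrifuged, filtered and confirmed by LC-MS.

To increase potency, dithiothreitol will be added to 5 mM at assay setup, including in the empty-vector, phzA-G-only and complete-pathway controls. Each isolate will also receive a reductant-only titration.

Scores will come from aerated twofold series, dividing growth in producer filtrate by growth in empty-vector filtrate of equal dilution and antibiotic content. They will enter the model as tolerance of 5MPCA together with its red derivatives.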